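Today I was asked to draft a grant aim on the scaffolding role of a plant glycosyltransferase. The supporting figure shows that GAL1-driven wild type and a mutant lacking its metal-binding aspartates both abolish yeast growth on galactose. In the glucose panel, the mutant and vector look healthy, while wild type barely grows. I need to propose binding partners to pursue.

I cannot build a scaffolding aim on this figure. Glucose permits a trickle of expression, and inhibition by wild type alone there argues for catalysis. Galactose may hide that distinction by overproducing a slightly active mutant.

I will respot fresh, independent, glucose-grown transformants at equal densities on both sugars, and check that the mutant protein is made. If only wild type again lags behind the vector on glucose, I will write the aim around substrates. The mutant's effect on galactose stays unexplained until we measure its remaining activity.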